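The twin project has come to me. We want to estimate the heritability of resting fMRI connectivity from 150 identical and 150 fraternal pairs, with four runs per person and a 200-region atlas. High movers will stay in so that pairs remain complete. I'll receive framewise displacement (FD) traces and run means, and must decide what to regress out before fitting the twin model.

Whatever I choose will be a compressed account of a contaminant that changes from moment to moment. If I compress it to an average, differences in timing and burstiness pass through the correction and get attributed to whatever they happen to follow.

Here they might follow kinship. Should identical twins share a style of moving more closely than fraternal twins do, I could count inherited fidgeting as inherited connectivity. Unshared styles could instead lower the estimate. I don't know which would dominate.

Mean FD misses reproducible differences in spikiness, spectrum and autocorrelation, so I'll extract skewness, log maximum, wavelet band variances and Hurst estimates as well as magnitude. I'll average across runs, standardize, take principal components, and compare twin resemblance on each. Then I'll remove about five from connectivity and test whether the features still predict what remains, using permutations that respect the pairs. If they do, I'll add components. Since adjustment can also remove real variance, I'll report heritability under both this correction and mean FD alone.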